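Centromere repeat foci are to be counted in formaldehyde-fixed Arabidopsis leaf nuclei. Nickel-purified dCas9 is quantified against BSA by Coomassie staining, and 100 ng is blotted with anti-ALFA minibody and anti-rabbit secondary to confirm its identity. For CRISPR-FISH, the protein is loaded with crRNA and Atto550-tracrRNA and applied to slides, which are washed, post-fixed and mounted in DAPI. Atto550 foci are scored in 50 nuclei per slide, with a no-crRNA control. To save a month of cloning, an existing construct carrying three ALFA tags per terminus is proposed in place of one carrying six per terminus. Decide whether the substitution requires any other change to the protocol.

The light in these foci comes from Atto550 on the tracrRNA. The crRNA selects the repeat, dCas9 holds the complex there, and no ALFA reagent touches the slides. Going from twelve tags to six therefore removes no fluorophores from a centromere, and I have no reason to expect dimmer foci or to lengthen the exposure.

The tags are used on the blot, where the minibody binds them and the anti-rabbit secondary recognizes its Fc portion. Halving the epitopes might weaken the band, but 100 ng of purified protein with six high-affinity sites per molecule should be comfortably detectable. The blot only establishes identity, so its intensity enters no calculation.

Nickel resin captures the protein through its histidine tag, which is a separate feature from the ALFA repeats being varied. Coomassie responds to protein mass and somewhat to composition, and six short peptides hardly alter the composition of something as large as dCas9. They amount to roughly 10 to 12 kDa, so the band will run slightly lower and a given mass will contain about six or seven percent more molecules. That is within the usual uncertainty of estimating against BSA, and too small to upset guide loading.

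I also wonder what the repeats do simply by being attached. Terminal extensions can affect solubility, nonspecific sticking or entry into fixed chromatin, but shortening them is unlikely to worsen any of these, and the RNA and DNA binding regions are unchanged. The no-crRNA control already reports on signal that does not depend on targeting. Formaldehyde post-fixation could crosslink the tags, yet nothing has to recognize them afterwards, and dCas9 has plenty of its own lysines to anchor it. Washing and DAPI mounting do not depend on tag number either.

Neighbouring centromeres may merge into one focus, but that reflects nuclear organization and optical resolution, and would affect the 50 scored nuclei equally with either protein.

The month of cloning would buy nothing that this measurement uses. I would take the existing construct with three tags per terminus and leave the protocol unchanged.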